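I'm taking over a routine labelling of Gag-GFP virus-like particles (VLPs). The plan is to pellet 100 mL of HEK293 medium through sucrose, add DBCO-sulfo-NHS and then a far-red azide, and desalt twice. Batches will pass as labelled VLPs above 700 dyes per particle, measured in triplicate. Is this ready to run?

The pass mark rests on a sum over everything present. Such sums overstate the intended ingredient whenever others contribute, however often they're repeated. I'm reminded of caliper readings of mouse cheek tumours, where surrounding muscle can qualify an almost tumour-free animal for an experiment.

Co-pelleting extracellular vesicles could similarly qualify my batch. They come from the same cells but label much more readily, and can take nearly everything while about nineteen VLPs in twenty show no dye.

So it isn't ready. I'll add identically labelled vesicles from a matched mock transfection, and multiply their dyes per particle by my GFP-negative fraction to see whether they explain the average. Passing will also require two-colour images showing dye on the Gag-positive particles themselves.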